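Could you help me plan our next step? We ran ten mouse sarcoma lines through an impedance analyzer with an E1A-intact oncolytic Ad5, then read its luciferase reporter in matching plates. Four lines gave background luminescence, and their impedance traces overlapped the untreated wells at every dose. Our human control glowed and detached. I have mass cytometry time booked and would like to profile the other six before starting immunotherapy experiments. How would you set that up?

Bring all ten forward until you have measured E1A. Luciferase reports transgene output, and impedance follows growth and attachment. Both can miss a virus that enters and gets no further than early expression. Mouse cells with no reporter, hexon or killing can nevertheless upregulate MHC I and CD80 and respond as tumors.

1. Give each line 0, 10, 100 and 1,000 PFU per cell, including your human control. Wash and harvest one sample immediately to measure carryover.
2. Run E1A Westerns at 24 and 48 hours. Settle weak bands by RT-qPCR with a no-reverse-transcriptase control. Genome PCR could simply count particles stuck outside.
3. Keep everything that makes new E1A. Discard only top-dose negatives from runs where the human control worked.
4. Profile MHC I and CD80 near 100 PFU per cell on all viable cells. Divide treated by mock background-subtracted medians in three independent runs.
5. Confirm responses in immunocompetent mice, since this behavior is documented for only one line and backbone.

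Save your traces for choosing lines for oncolysis experiments.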